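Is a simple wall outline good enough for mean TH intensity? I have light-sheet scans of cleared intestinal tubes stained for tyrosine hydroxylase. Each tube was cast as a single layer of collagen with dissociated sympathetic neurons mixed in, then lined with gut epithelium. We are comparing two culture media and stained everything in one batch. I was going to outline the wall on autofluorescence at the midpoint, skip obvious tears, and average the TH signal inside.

Yes, go ahead. That approach becomes unreliable in gut dissected from an animal, where the outer muscle and myenteric plexus can come off without obvious damage, and bright nerves arriving from the mesentery can cling to the surface. Those specimens call for a 3D reconstruction to find complete wall and remove the bundles.

Your wall was cast in one layer with the neurons already inside. It has no muscle coat to shed and no mesenteric nerve supply, so neither problem applies. Any bright bundles within it grew there and belong in your measurement.

Code the files, outline an equal length of collagen wall at each midpoint, and leave out the epithelial lining and lumen. Sum the original TH intensity within the outline and divide by its volume. Use matching acquisition settings and take one value per tube.

Report the outcome as TH intensity. If you want to say that one medium produces more axons, measure fiber length as well, because the enzyme content of each axon can change.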